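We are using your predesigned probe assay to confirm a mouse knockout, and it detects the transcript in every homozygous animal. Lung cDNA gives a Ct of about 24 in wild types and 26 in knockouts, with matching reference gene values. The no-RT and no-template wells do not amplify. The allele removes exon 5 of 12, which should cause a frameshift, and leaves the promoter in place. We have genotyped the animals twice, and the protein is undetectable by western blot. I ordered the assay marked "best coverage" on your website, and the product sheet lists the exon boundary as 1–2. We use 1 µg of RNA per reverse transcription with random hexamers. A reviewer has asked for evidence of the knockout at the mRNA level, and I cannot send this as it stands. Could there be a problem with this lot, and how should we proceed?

The lot is very unlikely to be at fault, and your results fit a real knockout. The assay detects exons 1 and 2, which are still transcribed from the intact promoter. "Best coverage" refers to detecting many transcript variants, so it does not mean the assay distinguishes your alleles. Your two-cycle shift indicates about 25% residual RNA, consistent with incomplete nonsense-mediated decay.

For the reviewer, order an assay spanning exons 4–5 or 5–6, checking that a primer or the probe requires deleted sequence. Use a custom design if neither is available. Run your existing cDNA from at least three animals per genotype, including heterozygotes if possible. Knockouts should show no specific amplification, which you can report as not detected. If they still amplify, sequence the product and search it against the genome, since a transcribed retrocopy (an intronless copy elsewhere) could retain exon 5 and its junctions. Your reverse transcription needs no changes.

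I would also run conventional RT-PCR with primers in exons 3 and 7, then sequence the products. The knockout band should be shorter by the length of exon 5, with exon 4 joined to exon 6. This confirms the frameshift and can reveal additional exon skipping that restores the reading frame, which matters if your antibody would miss the shortened protein.

Present both results with the western blot, and keep the exon 1–2 data. If the results are as expected, you could write: "Exon 5-containing transcripts were undetectable, and residual mutant mRNA was approximately 25% of wild-type levels, consistent with nonsense-mediated decay."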